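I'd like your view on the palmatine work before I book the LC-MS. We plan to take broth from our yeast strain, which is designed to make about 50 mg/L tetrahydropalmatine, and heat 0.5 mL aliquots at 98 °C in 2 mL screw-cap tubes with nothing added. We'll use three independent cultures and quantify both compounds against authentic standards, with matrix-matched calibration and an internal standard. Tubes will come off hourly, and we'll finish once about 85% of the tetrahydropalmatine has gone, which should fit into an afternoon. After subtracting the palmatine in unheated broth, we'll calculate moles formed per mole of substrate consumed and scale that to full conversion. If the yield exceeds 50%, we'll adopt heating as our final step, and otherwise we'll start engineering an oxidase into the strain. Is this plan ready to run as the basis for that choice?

Turning tetrahydropalmatine into palmatine removes four electrons, so I would expect it to pass through a partly oxidized species, such as an iminium or dihydropalmatine. That matters for your stopping rule. When 85% of the substrate has gone, the missing material may be divided among palmatine, true side products and intermediates still on their way. Your two-compound assay would count those intermediates as permanent loss.

Scaling to full conversion assumes that palmatine formed per mole consumed stays constant. If the second oxidation is slower, that ratio keeps rising. Purely as an illustration, 100 parts of substrate could have become 15 unreacted, 35 palmatine, 40 intermediate and 10 lost. You would calculate 41% and start engineering an oxidase, although longer heating might deliver 75% or more. The error could also run the other way if palmatine degrades in hot broth while the last substrate reacts. Hourly samples might show the ratio drifting, but would not establish where it ends.

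Oxygen supply worries me much less. Each tube holds about 70 nanomoles of substrate beneath roughly 12 micromoles of oxygen, a large excess even allowing for some consumption by the broth. Screw caps should limit evaporation, your calibration and internal standard address ion suppression, and the unheated subtraction handles palmatine already present. I expect the concentrations to be sound. I can't say whether an intermediate will accumulate in your broth, but I am confident that substrate disappearance alone cannot tell you the reaction has finished.

So change the endpoint before you book. Prepare enough tubes to continue well past substrate depletion, including overnight and next-day points, and follow palmatine until it levels off or starts to fall. In the same runs, watch for the intermediate near m/z 354, between the substrate at 356 and palmatine at 352, at its own retention time, so that a slow climb isn't mistaken for a plateau. Then apply your 50% threshold to the net palmatine actually measured per mole of starting substrate, at the best heating time you would be willing to use in production.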